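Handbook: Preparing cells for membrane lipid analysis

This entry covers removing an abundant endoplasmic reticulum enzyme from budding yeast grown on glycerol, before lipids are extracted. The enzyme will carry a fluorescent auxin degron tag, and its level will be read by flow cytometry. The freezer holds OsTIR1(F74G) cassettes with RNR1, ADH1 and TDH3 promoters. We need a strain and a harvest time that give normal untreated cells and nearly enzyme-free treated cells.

A hasty experiment using TDH3 for maximum receptor could compare controls that are already short of enzyme with treated cells that still retain it. That very strong promoter offers no gain over ADH1 and can worsen both problems.

1. Start with OsTIR1(F74G) integrated under ADH1, because moderate expression normally supplies all the receptor needed. Build an RNR1 version too. It is slightly slower, but reasonable unless the target is highly abundant.

2. Put mIAA7 or AID* on a cytosolic end, where the receptor can reach it. These tags disturb untreated levels less than mAID.

3. Add 0.5 µM adamantyl-auxin to growing cells and sample at 0, 15, 30, 60, 90 and 120 minutes, since loss can be fast. Up to 5 µM may help slightly for very abundant targets.

4. Record the signal F(t), untagged background B, and signal N from tagged cells without receptor. Basal loss is 1 − (F(0) − B)/(N − B). The fraction remaining is (F(t) − B)/(F(0) − B). Calculate both, because the second hides any loss before treatment.

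5. Judge depletion against abundance. Proteins near the 80th to 90th percentile can fall about 90% in 30 minutes and over 95% in 60, so investigate a plateau above 10%. The top 5% may need two hours or longer. The most abundant may lose only 10–50%, even with extra receptor.

6. Compare weak and moderate promoters before adding receptor or localisation signals. Keep whichever leaves least enzyme at harvest with acceptable basal loss.

7. If basal loss is unacceptable, use GEM-GAL receptor expression with 800 nM estradiol. Pre-induce briefly, because adding it with auxin costs about an hour, while overnight induction causes more basal loss than ADH1.

These expectations rest on a few abundant, C-terminally tagged W303 proteins, so run the promoter comparison in glycerol itself.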